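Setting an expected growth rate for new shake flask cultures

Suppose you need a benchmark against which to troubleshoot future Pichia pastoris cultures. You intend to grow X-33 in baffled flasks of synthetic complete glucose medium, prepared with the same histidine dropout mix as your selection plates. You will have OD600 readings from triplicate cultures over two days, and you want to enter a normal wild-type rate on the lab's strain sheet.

Put histidine back into the medium, and use Y-11430 (CBS7435) for the wild-type entry.

X-33 grows in the dropout recipe, but more slowly than it does with histidine. The deficit is largest on the first day and persists over the whole culture, so your benchmark could make a poorly growing culture look normal. The strain's His4 C557G substitution is a possible cause. It also carries over 70 other mutations, and supplementation does not make it equivalent to its ancestor.

To check your setup, grow both strains in replicate with and without histidine. Sample closely enough to see the lag end, then fit the straight portion of ln(OD) against time. A response confined to X-33 shows a limitation in that stock. Matching responses suggest a general nutritional effect, while no response means that histidine is not detectably limiting. The required dose is unknown, so test whether a higher one adds anything.

Make two entries on the sheet, one for Y-11430 and one for supplemented X-33, each with its histidine concentration.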